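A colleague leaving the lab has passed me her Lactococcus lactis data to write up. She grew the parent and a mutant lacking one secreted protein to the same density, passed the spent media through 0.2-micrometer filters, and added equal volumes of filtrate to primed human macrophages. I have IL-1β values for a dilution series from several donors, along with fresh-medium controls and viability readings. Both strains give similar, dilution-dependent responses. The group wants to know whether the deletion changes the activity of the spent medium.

A hurried verdict of "no difference" can miss a real contribution when macrophages are fed intact bacteria. They may take in extra mutant cells, notably after opsonization, which can make up for each cell being a poorer stimulus. That design calls for counting internal bacteria under both serum conditions and testing their relevance by confirmed blockade or load matching.

Does that apply to her experiment? She filtered the cultures, so the macrophages never met bacterial cells. Neither strain could build up a larger intracellular population, and the group's question concerns only the liquid. Equal volumes from equally dense cultures are the right basis for comparing it.

So I am going ahead as she intended. I'll check viability, subtract the matching fresh-medium background, and compare parent with mutant across dilutions, keeping each donor's values paired. I'll give the estimated difference and its uncertainty. Should the similarity hold, my sentence will be that the deletion did not detectably alter the IL-1β response to cell-free medium over the range tested. I have no reason to request a phagocytosis assay.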